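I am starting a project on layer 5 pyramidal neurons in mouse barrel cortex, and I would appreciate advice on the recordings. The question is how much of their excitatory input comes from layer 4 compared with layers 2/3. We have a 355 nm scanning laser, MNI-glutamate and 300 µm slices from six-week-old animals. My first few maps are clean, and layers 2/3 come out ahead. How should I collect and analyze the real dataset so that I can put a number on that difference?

The biggest improvement will come from silencing parvalbumin (PV) interneurons during each flash. They respond to uncaging before excitatory cells do and probably stop some from firing at all. You could be missing around a third of the input, perhaps more from layer 4, which would skew your comparison. Sitting at chloride reversal does not help with that, nor does a GABA-B blocker. A GABA-A blocker would give you epileptiform bursts.

First, put a Cre-dependent halorhodopsin virus, eNpHR3.0, into PV-Cre mice and wait 2–4 weeks. You will get only 0.5–1 mm of spread, so make sure it includes all the layers and columns you scan.

Second, fit a dichroic that passes UV and reflects 593 nm light over the whole field. Turn the yellow on 7 ms ahead of the flash and off 60 ms after it. Find an intensity at which cell-attached recordings from labeled PV cells show no evoked spikes.

Third, record at about −60 mV with cesium gluconate. Your ACSF should be at room temperature, with 2 mM each of calcium and magnesium, 50 µM D-AP5 and 100 µM MNI-glutamate. Start at 50 mW for 0.3–0.8 ms, stimulating one site every 5 seconds in pseudorandom order at 100 µm spacing. Take both a yellow-light map and a control map per cell.

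Fourth, discard onsets before 3 ms as direct activation, and sum EPSC amplitudes beginning between 3 and 25 ms. Remove the background, which is spontaneous rate × mean amplitude × 22 ms. Compare the layers using silenced values, and give the silenced-to-control ratio for each. If you normalize by spike counts, match the lighting.

Finally, step to −5 mV. Expect IPSCs beginning at 2–10 ms to drop by roughly half, with later ones little changed. An EPSC rate that stays elevated much beyond 10 ms warns of polysynaptic recruitment.

This rests on few recordings and an inferred mechanism, so let your paired maps establish the size. Present the totals as minimums, because some PV cells lack opsin, other interneurons still fire, and axons are cut.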